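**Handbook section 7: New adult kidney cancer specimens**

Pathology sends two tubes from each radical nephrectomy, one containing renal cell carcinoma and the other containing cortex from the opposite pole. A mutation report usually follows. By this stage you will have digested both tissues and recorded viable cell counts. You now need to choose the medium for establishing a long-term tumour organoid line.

1. Include 50 ng/mL EGF, because even VHL-mutant tumours usually depend on it.
2. Leave out A83-01 and R-spondin1 immediately. Tumours rarely miss them, and standard rich recipes risk feeding normal contaminants.
3. Grow both tissues with all factors and with each removed in turn, because the mutation report cannot establish dependence.
4. At two weeks, normalise counts to each tissue's all-factor control. Adopt omissions that hurt only cortex, as these should favour cancer cells.
5. Recheck tumour mutations as you passage, since this medium does not guarantee purity.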